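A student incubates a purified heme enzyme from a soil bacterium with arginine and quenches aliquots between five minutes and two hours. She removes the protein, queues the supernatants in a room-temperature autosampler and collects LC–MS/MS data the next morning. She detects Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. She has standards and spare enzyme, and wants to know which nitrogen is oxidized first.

**1. Do the two monohydroxy isomers show that the enzyme can start at either nitrogen?**

No. Dihydroxyarginine can revert to monohydroxyarginine without enzyme. If it loses the hydroxyl that was installed first, it leaves an isomer the enzyme may never have made. An ordered enzyme then looks unselective, and double hydroxylation is underestimated. Incubating arginine without enzyme cannot reveal this, because that control never contains the dihydroxy product.

**2. Which experiment matters most before she assigns an order?**

She should let quenched, protein-free samples age and measure them again. To get a proper baseline, she repeats the time course and injects each aliquot after the same short delay, with an internal standard to correct for drift and evaporation. Since the isomers can coelute, she distinguishes them by MS/MS fragments checked against her standards.

She then keeps those vials at room temperature and reinjects them after several hours, a day and a week. Any species that rises as dihydroxyarginine falls has a nonenzymatic source. Evidence for this reversion is limited and does not settle which isomer it favors, so she needs her own measurement.

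**3. If the Nω isomer grows, how should she reach a scheme?**

She first asks whether breakdown is fast enough to explain the fresh samples. Using calibrated concentrations, she fits the dihydroxy decay to D(t) = D₀exp(−kt) and calculates f, the isomer gained divided by D lost. Breakdown contributes roughly f·k·∫D dt over incubation and handling. A clear excess suggests another source, although decay may differ before quenching.

Next she supplies each monohydroxy isomer as substrate and inspects the earliest time points. If the Nδ isomer appears first and is converted onward, while the Nω isomer lags behind the dihydroxy product, she draws arginine → Nδ-hydroxyarginine → dihydroxyarginine. A dashed arrow labeled "proposed nonenzymatic breakdown" leads on to Nω-hydroxyarginine. A direct arrow from arginine would need independent evidence.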